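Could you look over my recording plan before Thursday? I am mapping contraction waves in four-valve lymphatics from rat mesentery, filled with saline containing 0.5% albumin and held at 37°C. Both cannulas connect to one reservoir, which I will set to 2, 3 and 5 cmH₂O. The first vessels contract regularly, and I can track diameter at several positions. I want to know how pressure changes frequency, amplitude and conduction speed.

Go ahead with your long segments and your usual solution. Length becomes a problem when you impose a small gradient to measure inhibition by flow. Segments with three or four valves then often show nothing, probably because they experience too little shear. Your cannulas share one reservoir, so there is no imposed gradient and you are measuring the response to distension. You have no reason to shorten the vessels or add L-arginine.

1. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, and check for leaks and bubbles.
2. Superfuse with albumin-free saline and record a stable baseline.
3. Hold each pressure until the rhythm settles, then record enough contractions for a reliable average.
4. Count contractions per minute, and calculate amplitude as end-diastolic minus end-systolic diameter.
5. For each propagated wave, divide the distance between tracking sites by the delay in contraction onset.
6. Return to 3 cmH₂O to check that pumping has not deteriorated.

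Compare pressures within each vessel. The length you have kept will make the conduction delays easier to resolve.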